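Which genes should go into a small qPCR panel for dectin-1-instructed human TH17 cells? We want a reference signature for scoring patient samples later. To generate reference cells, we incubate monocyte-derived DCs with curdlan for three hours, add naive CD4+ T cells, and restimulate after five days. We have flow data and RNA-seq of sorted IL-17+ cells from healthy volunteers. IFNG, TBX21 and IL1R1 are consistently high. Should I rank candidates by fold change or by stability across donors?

The three hours between curdlan and T cell addition will shape your panel more than either ranking. At that point, DCs have yet to make the IFN-β-induced integrin αvβ8 that activates TGF-β together with MMP14. T cells that begin responding without active TGF-β lean toward IFN-γ, even five days later. Expect something like three quarters of IL-17+ cells to co-produce it with brief priming, but only a fifth with long priming. Your most reproducible genes could therefore be reporting the schedule.

Rebuild the reference before ordering primers.

1. From each volunteer, prepare DCs primed for 48 h, primed for 3 h, and left unstimulated. Run five-day 1:1 co-cultures with naive cells and restimulate. This is the essential comparison.
2. Establish when TGF-β becomes active using reporter cells, sampling repeatedly and at T cell addition. An ELISA of acidified samples cannot tell you, since it includes latent cytokine.
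3. Test the cause in both directions. Active TGF-β1 (20 ng/ml) should suppress co-production in the short arm, while a TGF-β receptor II blocking antibody (5 µg/ml) should restore it in the long arm.
4. Record both the IL-17+ percentage and the ratio of double positives to all IL-17+ cells.
5. Profile sorted IL-17+ cells from each arm. Check IL10, MAF and PTGDS for the non-pathogenic state, and IFNG, TBX21, IL1R1 and CXCL3 for the pathogenic state.
6. If the long arm remains dominated by co-producers, investigate type I interferon. TGF-β activation fails with blocked signaling and with surplus IFN-β.

Then rank your candidates, retain markers of both states, and label each reference with its priming time. Genes that fade with longer priming or added TGF-β1 should not define dectin-1 instruction in general.

The evidence comes from few donors and monocyte-derived DCs, so confirm the timing yourself. Patient samples need separate validation, as memory cells appear to shift less and these scores cannot demonstrate pathogenicity in vivo.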